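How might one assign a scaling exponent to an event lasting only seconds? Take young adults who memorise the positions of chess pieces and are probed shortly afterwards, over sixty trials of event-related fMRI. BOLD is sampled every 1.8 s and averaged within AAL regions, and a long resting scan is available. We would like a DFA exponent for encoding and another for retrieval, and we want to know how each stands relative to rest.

Start with what DFA measures. For a preprocessed regional series x, form the profile Y(k) by summing x(i) − mean(x) up to point k. Divide Y into windows of s points, starting from each end in turn, and subtract a fitted quadratic in each. The root-mean-square residual is F(s), and H is the slope of log F(s) against log s.

One 10 s phase has too few points for this slope. We therefore cut 10 s from each onset and join the sixty pieces in order, obtaining about 400 points per phase. Any window that crosses a join now treats separated moments as neighbours. H consequently describes both the signal and its assembly.

Write a spliced exponent as H(spliced) = H(intact) + D, where D includes whatever selecting and joining have changed. The algebra does not fix the sign of D, but in this kind of visual working-memory data it is generally positive for task phases. The cause of that rise is unknown.

Subtracting the intact task exponent leaves just D, in which phase and processing cannot be separated. Subtracting intact rest also leaves all of D in the answer. Neither difference can be read as cognitive.

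It follows that the reference must undergo similar processing. Encoding and retrieval already do. For rest, cut an equal length into nonoverlapping 10 s pieces and shuffle them. Its H falls slightly, so with the task's rise, expect most of the original gap to close. The match is imperfect in order and gaps and may leave some bias.

Different fitting ranges would introduce another mismatch. Thus we average F(s) across sessions for each region and condition and fit the same small scales everywhere. Finally, because averaging can hide large local effects, we inspect regional profiles alongside a model of phase with regions as random effects.

For the chess task, we report encoding minus retrieval and each phase minus shuffled rest, globally and regionally, as differences between conditions.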